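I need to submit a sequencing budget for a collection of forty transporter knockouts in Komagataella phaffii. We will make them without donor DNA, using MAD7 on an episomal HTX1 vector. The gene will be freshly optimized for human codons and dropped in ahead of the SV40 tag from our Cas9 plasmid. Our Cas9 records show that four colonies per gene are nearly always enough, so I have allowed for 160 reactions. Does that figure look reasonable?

That budget assumes an editing rate your design is unlikely to reach. In this yeast, MAD7 with the SV40 nuclear localization signal usually produces very few mutants. If the edited fraction were 0.04, four colonies would find one only about 15% of the time.

Fix the construct before costing the collection. Substitute the K. phaffii Set7 signal for SV40, and pair it with the exact human-codon sequence already validated with it. Tell the vendor to change nothing, because a new optimization can cut editing severalfold. If that sequence is unavailable, compare several versions or use the developer's E. coli-optimized gene.

Support for these pairings is narrow, so run a GUT1 pilot. Compare transformant yield with empty vector, score 40–70 random colonies for poor glycerol growth, and sequence several.

Then measure the edited fraction p at a few transporters, which may edit less well. Budget n colonies per guide so that 1 − (1 − p)^n reaches 0.95, which means nine at p = 0.3. Allow several guides per gene, and expect some targets to need Cas9.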